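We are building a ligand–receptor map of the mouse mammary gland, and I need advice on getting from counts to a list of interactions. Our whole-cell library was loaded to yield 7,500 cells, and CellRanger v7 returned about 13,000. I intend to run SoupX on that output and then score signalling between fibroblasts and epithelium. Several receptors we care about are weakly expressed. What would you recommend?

Deal with the surplus calls before scoring anything. Empty droplets among them could push SoupX's estimate several times too high, erasing weak receptor signals. If your log-UMI histogram has a second, lower peak, repeat CellRanger with `--force-cells=9000`. You want a remnant of that peak, showing that the good cells are included, so raise the number if necessary. Then exclude barcodes under the dip unless they carry distinctive markers. Recluster and run SoupX with the unfiltered matrix as background. This recipe is not widely validated, so score interactions only once neighbouring caps yield similar estimates.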